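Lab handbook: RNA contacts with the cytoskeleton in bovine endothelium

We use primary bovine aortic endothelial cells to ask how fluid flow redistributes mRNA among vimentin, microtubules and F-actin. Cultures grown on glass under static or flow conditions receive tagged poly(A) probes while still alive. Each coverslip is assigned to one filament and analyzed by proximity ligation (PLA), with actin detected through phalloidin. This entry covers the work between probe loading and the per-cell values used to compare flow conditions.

1. **Rest the cells for 15 minutes in growth medium.** They need to recover from loading.

2. **Sort coverslips by protein target, and fix accordingly.** This is the critical choice. Hybridization has finished, and using paraformaldehyde (PFA) throughout to protect RNA can cost vimentin PLA signal, even with a stabilizing buffer such as BRB80.
   - Vimentin and microtubule samples get 10 minutes of methanol and 2 minutes of acetone, which should leave probe signal intact. By convention, use both undiluted at −20 °C and wash three times in PBS.
   - Actin samples get 10 minutes of 1% PFA in PBS and 5 minutes of 0.2% Triton X-100, because phalloidin binds poorly after methanol.

3. **Retitrate the antibodies.** Begin two- to twentyfold below immunofluorescence concentrations, since excess antibody raises background.

4. **Image the entire cell depth.** Record puncta per unit probe volume and the percentage of probe volume coinciding with PLA signal. Normalizing allows for differences in labeled RNA.

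5. **Compare fixatives by PLA before any flow series.** Use roughly 30 cells apiece, and repeat on another day. Equally good immunofluorescence can conceal unequal PLA yields. The case for methanol is narrow for vimentin and only qualitative for microtubules, so bovine cells need their own check.

6. **Test specificity under each fixative.** Extra puncta help only if they are real. Untagged probes should stay at or below about 0.2% overlap, and depolymerizing the filament should almost erase the signal. For vimentin, apply 6 mM acrylamide for 4 hours.

7. **Standardize on the highest specific signal.** Reject any treatment that reduces probe volume or damages filaments, since either distorts the measurement.

8. **Treat overlaps as relative.** Loose guides from other cell types are a few percent for tubulin, about a tenth for vimentin and 20–70% for actin. Labeling is intentionally partial, and fixation varies by target. Revalidate for soluble proteins or probes applied after fixation.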